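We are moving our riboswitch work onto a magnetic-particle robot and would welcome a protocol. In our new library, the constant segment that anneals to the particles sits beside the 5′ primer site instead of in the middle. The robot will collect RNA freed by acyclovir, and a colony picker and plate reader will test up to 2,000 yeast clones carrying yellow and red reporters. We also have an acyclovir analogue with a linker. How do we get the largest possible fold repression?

Moving the docking segment and automating the washes leave Capture-SELEX with the same blind spot. RNAs that fold over that segment cannot load, and your strongest regulator could be one of them. Add a selection that requires only ligand binding.

1. Couple the analogue to resin, making sure its binding groups remain exposed. If they cannot, use capture alone. Otherwise, split the library into two independent arms.
2. On the robot, perform around seven rounds, releasing RNA for five minutes with roughly 100 µM acyclovir. Finish after two clear rises in elution, because one sequence can soon take over.
3. Alongside, perform around ten column rounds. Pass RNA over blank resin, bind it to ligand resin, wash with twelve column volumes, and elute with roughly 500 µM acyclovir. Wash harder once enrichment begins, and counter-select if background retention grows. Save every round, as reducing the eluting concentration can cost you good switches.
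4. Guided by the enrichment curves, insert approximately robot rounds five and seven and column rounds six, eight and ten into the yellow reporter's 5′ UTR. Presort for fluorescence without ligand.
5. Read about 100 clones per pool. Divide yellow by constitutive red, then divide the ligand-free value by the acyclovir value.
6. When robot hits become repetitive, devote all remaining plates to late column pools. This step matters most. Keep going despite medians near one, and keep candidates with few sequencing reads. About 3/f clones gives a 95% chance of finding a hit of frequency f, so 1,500 reaches roughly one in 500.
7. Retransform the outliers, titrate acyclovir and test related compounds. Check whether column hits anneal to the particles, which tells you whether the robot could have found them.
8. Try closing stems of different lengths and stabilities on each winner. Repression can improve without any gain in affinity.

There is too little evidence to say how often the column arm wins, so let your confirmed clones decide.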